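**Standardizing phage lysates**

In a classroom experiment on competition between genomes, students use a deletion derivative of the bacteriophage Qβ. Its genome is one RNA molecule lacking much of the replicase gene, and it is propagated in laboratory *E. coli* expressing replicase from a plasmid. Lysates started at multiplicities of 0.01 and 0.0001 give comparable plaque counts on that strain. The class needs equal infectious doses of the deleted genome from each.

Plaque counts are suitable for this purpose. They become unreliable when a host makes an entire genome segment unnecessary, allowing particles without it to multiply during low-multiplicity growth and inflate the apparent dose. Here the deleted RNA is the whole genome, and it also encodes the coat and maturation proteins. No plaque can form without it. Titer both lysates in replicate on the replicase-expressing strain, then divide the required plaque-forming units by each titer to obtain the volume to add. The starting multiplicity calls for no adjustment.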